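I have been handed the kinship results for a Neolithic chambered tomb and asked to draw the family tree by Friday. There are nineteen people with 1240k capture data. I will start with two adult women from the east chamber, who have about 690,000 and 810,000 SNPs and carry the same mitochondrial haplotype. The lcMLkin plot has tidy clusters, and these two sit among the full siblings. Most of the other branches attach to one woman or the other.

Writing "sisters" now could flatten two generations and misplace every attached branch. lcMLkin can overestimate k0, the fraction of the genome with no allele identical by descent (IBD), enough to put a mother and daughter among siblings, even above 500,000 SNPs. How often is unknown, so I will check every first-degree pair before drawing.

I will impute each woman separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length for all pairs. A few huge segments spanning nearly all the autosomes would mean mother and daughter. More pieces covering about three quarters would mean sisters.

Then I will plot pseudo-haploid mismatch along each chromosome, widening 1 Mb windows until noise is well below 0.25b, where b is the tomb's unrelated average. Mother and daughter should stay near 0.75b, while sisters should show long stretches at 0.5b, 0.75b and b.

If both checks agree, I will follow them over k0. Otherwise I will write "first degree, type unresolved". Should one be the mother, their other relatives must tell me which.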